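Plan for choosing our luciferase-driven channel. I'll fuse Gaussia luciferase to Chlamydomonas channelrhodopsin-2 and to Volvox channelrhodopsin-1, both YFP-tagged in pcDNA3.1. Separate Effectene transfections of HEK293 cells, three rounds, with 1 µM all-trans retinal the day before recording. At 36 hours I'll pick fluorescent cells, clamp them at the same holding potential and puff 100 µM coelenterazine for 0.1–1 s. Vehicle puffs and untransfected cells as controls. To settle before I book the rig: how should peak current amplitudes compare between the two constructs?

If you ended up choosing the wrong construct despite clean controls, the likeliest blind spot would be surface expression. Vehicle puffs and untransfected cells say nothing about how many working channels each cell has, and YFP also reports protein stuck inside. Matching the vector and selecting fluorescent cells should limit chance differences, but Volvox channelrhodopsin-1 tends to reach the membrane less well. That bias would work against it, so it is unlikely to manufacture a Volvox advantage. Whether it could hide one depends on how differently the channels respond to dim light.

Gaussia emits near 480 nm, which suits channelrhodopsin-2 better than the green-shifted Volvox channel. However, the Volvox spectrum is broad, so the mismatch probably costs only about twofold. Bioluminescence is also far below saturation, where current depends on both the photon capture rate and how long each channel stays open. Channelrhodopsin-2 closes in roughly 10–20 ms, while the Volvox channel takes roughly 100 ms, allowing open channels to accumulate during your puff. That five- to tenfold gain should outweigh the spectral penalty. Surface expression would have to be several times lower to reverse the order, which is possible but less likely among the clearly fluorescent cells you will patch.

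I'd expect larger peak coelenterazine currents from the Volvox fusion, with a slower rise and decay, and only small currents from the channelrhodopsin-2 fusion. Its advantage should be clearest with the longer puffs, although the exact ratio needs measuring. Book the rig, use the same puff duration and buffered solution for both, and record a saturating photocurrent at the appropriate wavelength in each cell. Raw amplitude will tell you which construct delivers more current, and dividing by that photocurrent will separate activation efficiency from expression.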